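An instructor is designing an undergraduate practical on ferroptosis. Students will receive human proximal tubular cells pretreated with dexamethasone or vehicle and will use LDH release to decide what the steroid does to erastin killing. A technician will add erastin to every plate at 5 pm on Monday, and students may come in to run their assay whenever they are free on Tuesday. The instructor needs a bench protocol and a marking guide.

Question 1. Could two students work correctly and reach opposite conclusions?

Yes. A student arriving at 9 am samples after 16 h of erastin, while one arriving at 5 pm samples after 24 h. One human proximal tubular line is known to show more death with dexamethasone than with vehicle at the first of those times and less at the second. If the class's cells behave that way, the morning student would be wrong to predict a lasting excess, and the evening student would never see it. Pooling their numbers could conceal both effects.

Question 2. How should the practical be run?

Replace free attendance with two fixed collections. Prepare wells for both from one plating, pretreat for 16 h with 1 µM dexamethasone or matched vehicle, and add 5 µM erastin. Each collection needs wells without erastin, wells with erastin plus 1 µM ferrostatin-1, and wells with erastin plus 50 µM deferoxamine. Rescue by both inhibitors justifies the name ferroptosis.

Students collect at 16 h and 24 h, express released LDH as a percentage of the total after lysis, and compare steroid with vehicle within each collection. Spread three independent platings across the class. During rehearsal, the instructor should check that the first collection catches the start of killing and the second catches extensive death in vehicle wells, moving them if necessary.

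Question 3. What conclusion deserves full marks?

A complete answer attaches a time to each direction. If the ordering reverses, students should state the two findings separately, since neither "protective" nor "sensitizing" describes both. If rehearsal shows no reversal, the instructor adds one collection, placed earlier when only protection appeared and later otherwise, and students describe that span. The guide should award full marks for a correct comparison with vehicle at every collection, whichever way each one falls.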